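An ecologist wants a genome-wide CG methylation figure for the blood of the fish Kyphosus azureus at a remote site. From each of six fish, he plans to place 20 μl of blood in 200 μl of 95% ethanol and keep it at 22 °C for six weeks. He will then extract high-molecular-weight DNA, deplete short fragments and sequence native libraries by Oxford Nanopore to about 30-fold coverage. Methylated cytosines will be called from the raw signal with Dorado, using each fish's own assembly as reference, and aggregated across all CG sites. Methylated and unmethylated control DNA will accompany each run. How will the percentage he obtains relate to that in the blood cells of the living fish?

I'll start with what is in the tube. Adding 20 μl of blood to 200 μl of 95% ethanol gives about 86% ethanol, comfortably enough to dehydrate cells and stop enzymes. Fish red cells are nucleated, so at roughly two million cells per microlitre and 1 to 2 pg per nucleus, he has around 40 to 80 μg of DNA. A library needs only a few micrograms, which leaves room for losses.

Could methylation change over six weeks at 22 °C? Once mixed, this volume is fixed within seconds to minutes, whereas appreciable genome-wide enzymatic change takes hours or cell divisions. The methyl group itself is attached by a stable carbon-carbon bond that ethanol will not break. Deamination in double-stranded DNA should affect, very roughly, a few cytosines per million or fewer over this period, while shifting his figure by one point requires about one CG in a hundred. The ethanol is also washed away and leaves no adduct for the pore to misread.

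I also wonder whether fragmentation, followed by removal of short pieces, could select an unrepresentative part of the genome. Warm storage may shorten reads, but breaks should be largely indifferent to methylation. Even completely losing 5% of CG sites that differed from the mean by 20 points would move the average only about one point. At 30-fold coverage against each fish's own assembly, I expect less than that.

His percentage should therefore closely match that in the living fish's blood cells, chiefly erythrocytes, probably within a few percentage points. Most of the remaining error will come from Dorado's calling, which his methylated and unmethylated controls will help quantify. With prompt mixing and tightly sealed tubes, the plan should work as written, and any cost of storage should appear in read length or yield.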